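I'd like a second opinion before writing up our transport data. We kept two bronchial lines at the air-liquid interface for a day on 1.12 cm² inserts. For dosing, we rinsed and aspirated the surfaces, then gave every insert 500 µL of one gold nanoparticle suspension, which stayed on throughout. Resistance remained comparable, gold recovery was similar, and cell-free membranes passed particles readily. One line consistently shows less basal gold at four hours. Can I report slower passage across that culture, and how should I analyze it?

The detail that matters is the 500 µL you put on every rinsed insert. Depth in µm is 10 × volume (µL) / area (cm²), so both lines sat beneath about 4,500 µm of the same suspension.

Liquid depth can confuse a comparison when aerosol lands directly on the films that cells build for themselves in air. Those films can differ severalfold, so the same deposited mass gives different concentrations and travel distances. You washed the films away and replaced them with a far larger, identical volume. Any residue is negligible, and there is no reason to spend extra inserts measuring it.

Go ahead with the ordinary analysis. Subtract blanks, express basal gold as a fraction of the amount applied, and account for any medium withdrawn during sampling. Compare the lines using independent experiments as replicates, and give the difference with its confidence interval. Show resistance, recovery and the cell-free controls alongside it. If the interval supports a difference, report slower passage across that culture under submerged dosing.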